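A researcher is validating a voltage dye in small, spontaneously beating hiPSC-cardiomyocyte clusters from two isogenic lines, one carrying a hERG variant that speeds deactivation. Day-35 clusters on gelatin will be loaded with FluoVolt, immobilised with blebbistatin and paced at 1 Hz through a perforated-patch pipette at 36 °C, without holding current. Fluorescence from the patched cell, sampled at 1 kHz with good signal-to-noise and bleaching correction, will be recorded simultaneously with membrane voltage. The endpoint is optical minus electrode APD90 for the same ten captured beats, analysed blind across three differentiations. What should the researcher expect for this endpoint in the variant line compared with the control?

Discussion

The endpoint subtracts two measurements of the same membrane during the same beats. Faster hERG deactivation can reduce late repolarising current and lengthen the action potential, but any true lengthening appears in both traces and cancels. A difference between lines therefore requires a measurement error that depends on the waveform or the cells.

Consider dye speed first. FluoVolt responds in under a millisecond and is approximately linear over the physiological range, while sampling adds about a millisecond of timing uncertainty. Against an APD90 of a few hundred milliseconds, these errors are below one percent and are shared by both lines. Because APD90 is defined relative to each trace's own amplitude, differences in dye loading also drop out.

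Next consider the repolarisation tail, where the variant could plausibly matter. A shallower slope converts a given baseline error into a larger timing error. For a 100 mV action potential, a residual optical error of 1% equals 1 mV, which shifts the crossing by 1 ms at a slope of 1 mV/ms, or 2 ms if the slope is halved. With good signal and bleaching correction, this suggests slightly more scatter at most. Diastolic depolarisation, likely without holding current, is seen by both methods.

Seal leak, blebbistatin and any dye effect on the cell could alter the real action potential, but both readouts would report that alteration. Blebbistatin suppresses the movement that would otherwise distort only the optical trace, and its steady background fluorescence is removed by normalisation. Finally, stray light from neighbouring cells should matter little, since a cluster around 100 µm across activates within a few milliseconds and coupling keeps its repolarisation nearly synchronous.

The researcher should expect optical minus electrode APD90 to lie close to zero, within a few milliseconds, in both lines, with no meaningful difference between variant and control. This forecast can be held with high confidence even if the variant's APD90 itself is clearly longer, and the design needs no additions.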